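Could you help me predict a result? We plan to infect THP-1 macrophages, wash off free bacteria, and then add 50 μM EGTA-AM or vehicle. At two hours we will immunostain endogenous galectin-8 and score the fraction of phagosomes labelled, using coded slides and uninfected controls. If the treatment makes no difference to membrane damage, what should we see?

People will ask whether chelation changes how many bacteria are swallowed, but uptake is over before you add it.

Your design does perturb cells while relying on them to flag their own injuries. That creates a false difference if the treatment interrupts the flagging. The fast chelator BAPTA-AM does so, removing galectin-8 from the picture even though phagosomes remain damaged, apparently by catching brief, local calcium signals.

You, however, are using EGTA-AM, which binds calcium much more slowly. At 50 μM, in these macrophages, it leaves endogenous galectin-8 recruitment to bacterially damaged phagosomes intact.

If damage is unchanged, then, expect clear labelling on a similar fraction of phagosomes in both arms, and few puncta in uninfected cells. Galectin-8 is a sensitive choice that catches early as well as extensive lesions, so stain and score as planned.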